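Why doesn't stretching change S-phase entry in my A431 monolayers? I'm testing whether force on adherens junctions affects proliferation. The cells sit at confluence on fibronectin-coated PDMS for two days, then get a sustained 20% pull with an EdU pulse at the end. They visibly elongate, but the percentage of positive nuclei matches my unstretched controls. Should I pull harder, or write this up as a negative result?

An EdU count from a stretched membrane reflects load on both junctions and matrix adhesions. The latter can switch on growth-promoting focal adhesion kinase (FAK), even when you can scarcely see focal adhesions, so a flat result may contain two opposing effects.

Keep your strain and take FAK out of the comparison. Treat stretched and unstretched chambers with PF-573228 from two hours before the pull through the end of labeling. Try 10 µM, then titrate to the lowest effective dose that leaves cells attached and cycling. Run vehicle pairs alongside. Also include control and α-catenin knockdown pairs, both with the drug, because otherwise there may be no decrease to reverse.

Divide each stretched positive fraction by its static partner's, and compare the log ratios from at least four independent experiments. You are looking for a decrease that appears with FAK inhibition and disappears with α-catenin depletion.

Not every lab sees this behavior. Verify that stretch increases basal FAK phospho-Tyr925 and that treatment blocks it, then confirm any decrease using a second means of blocking FAK.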